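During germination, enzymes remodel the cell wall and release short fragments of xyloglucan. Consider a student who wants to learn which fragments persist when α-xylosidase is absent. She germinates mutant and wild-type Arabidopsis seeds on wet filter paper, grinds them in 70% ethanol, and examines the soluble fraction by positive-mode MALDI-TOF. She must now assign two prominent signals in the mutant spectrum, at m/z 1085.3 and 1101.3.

The customary reading treats such a pair as one sugar carrying either sodium or potassium, but the spacing does not prove this. Exchanging the metals adds 15.974 Da, and gaining oxygen adds 15.995 Da. Separating those products requires resolving power above 50,000, beyond routine MALDI-TOF. The distinction matters because oxidation can be substantial in these mutant seeds, although its cause and role are unknown.

The student should therefore turn to deprotonated ions, which contain no metal. She separates the extract by size exclusion in 50 mM ammonium formate with 0.1% formic acid and records high-resolution negative-mode electrospray spectra. Unmodified Hex₄Pent₃ appears at 1061.341. An oxidized form retains its shift and appears at 1077.336, so she must search for both.

Fragmentation then locates the oxygen. Cross-ring cleavage normally removes 120 Da from a 4-substituted reducing-end hexose. A loss of 136 Da, from 1077 to 941, shows that this residue carries the addition.

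Each form is integrated separately. Since oxidized sugars may ionize better in negative mode, converting the areas to molar proportions requires standards.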